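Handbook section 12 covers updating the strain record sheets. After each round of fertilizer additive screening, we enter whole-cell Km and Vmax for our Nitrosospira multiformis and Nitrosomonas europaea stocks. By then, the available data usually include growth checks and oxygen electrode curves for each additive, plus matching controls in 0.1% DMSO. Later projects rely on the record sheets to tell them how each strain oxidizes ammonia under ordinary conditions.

Most people would start by copying the control fits onto the sheet. However, 0.1% DMSO may take roughly 10% to a third off both apparent parameters while growth and fit quality look normal. N. multiformis appears the more susceptible. Experience elsewhere is inconsistent, so verify the effect on our stocks as follows.

1. **Measure the record values without solvent.** This matters most, because no general correction exists. Flag DMSO-only entries as solvent-specific and likely low until repeated.

2. **Divide about four independent washed cultures between plain medium and 0.1% DMSO.** Pairing keeps batch differences out of the comparison. Include 0.05% and 0.2% to examine dose dependence.

3. **Run the curves together, up to saturation.** Low-substrate rates hardly change when both parameters fall, so the loss shows mainly at the plateau.

4. **Fix pH and temperature, and name the substrate basis.** Both affect free ammonia, which equals total ammonium divided by (1 + 10^(pKa − pH)). Use a pKa of 9.25 at 25 °C or 9.15 at 28 °C.

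5. **Fit v = Vmax × S/(Km + S) curve by curve.** Calculate paired DMSO-to-plain ratios for each parameter, since Vmax/Km alone can look unchanged.

6. **Put 95% intervals on the ratios.** Calculate mean ± t × SD/√n on their logs and exponentiate, with t = 3.18 for four pairs. Accept screen controls only when both intervals sit within a preset tolerance, such as 0.90 to 1.10. Lack of significance does not demonstrate agreement.

7. **Enter solvent-free means and intervals across cultures.** Record solvent bias on its own line, because the intervals describe only precision.

8. **Dissolve additives directly in medium for mechanism studies, as solubility allows.** Otherwise, use minimal, equal solvent at every dose, with both solvent-only and solvent-free controls, so that the solvent's contribution is visible.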